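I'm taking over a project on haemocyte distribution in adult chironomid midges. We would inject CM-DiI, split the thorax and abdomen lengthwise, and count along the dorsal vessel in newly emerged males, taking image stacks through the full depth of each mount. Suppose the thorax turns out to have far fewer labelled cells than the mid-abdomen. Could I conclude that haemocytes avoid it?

Cells lying outside the focal plane are the obvious concern, but full-depth stacks cover that.

I'm less comfortable that the apparently empty region would also be the one packed with freshly cut tissue. Wounding can change what a dye enters, and wherever the surroundings become bright, being invisible looks just like being absent.

Splitting a midge ruptures its flight muscles. If they stain, my thoracic count will be too low, and "avoidance" could be my own handiwork. I don't know that midges behave this way, so the conclusion would have to wait.

I do know that disrupted mosquito flight muscle takes up CM-DiI, hiding thoracic and first-segment haemocytes, and that the remedy there is counting through the intact dorsal cuticle. I'll therefore count a bounded thoracic region in whole, chilled midges, split those individuals, and count it again. Masking should show up as a positive intact-minus-dissected difference alongside newly fluorescent fibres. If it does, I'll map the cells in uncut animals.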